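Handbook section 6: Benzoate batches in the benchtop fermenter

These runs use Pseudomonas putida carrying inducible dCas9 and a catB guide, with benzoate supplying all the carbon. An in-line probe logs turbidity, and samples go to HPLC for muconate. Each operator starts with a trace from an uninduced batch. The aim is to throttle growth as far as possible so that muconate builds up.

1. Inoculate without inducer. Repression begun during lag can leave the minimum growth rate almost twice as high as repression begun in early exponential phase.
2. Divide the uninduced batch's blank-corrected plateau density by eight. Induce below this ceiling, because the enzyme already made needs about three doublings to thin out.
3. Inject inducer once log density climbs in a straight line, which shows that growth on benzoate is established.
4. For each new guide, also run a batch induced at inoculation and compare minimum growth rate and yield, because the benefit is not established across targets.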